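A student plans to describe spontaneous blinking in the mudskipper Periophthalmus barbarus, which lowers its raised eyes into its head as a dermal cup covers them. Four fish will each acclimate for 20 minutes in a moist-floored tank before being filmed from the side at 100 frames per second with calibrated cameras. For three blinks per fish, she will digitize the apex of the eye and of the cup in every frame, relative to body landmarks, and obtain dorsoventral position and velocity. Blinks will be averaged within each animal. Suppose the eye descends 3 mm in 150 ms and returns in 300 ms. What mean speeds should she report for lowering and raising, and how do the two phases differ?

Mean speed for each phase is the distance travelled divided by its duration. Lowering covers 3 mm in 0.150 s, giving 20 mm/s. Raising covers the same 3 mm in 0.300 s, giving 10 mm/s. At 100 frames per second, the phases span about 15 and 30 frame intervals, so a timing error of one frame would alter the speeds by only about 7% and 3%.

The eye might also move sideways or fore and aft, which a dorsoventral measurement leaves out. However, the blink is mainly a downward withdrawal into the head, and perpendicular displacements add in quadrature. Even a full millimetre of off-axis travel would lengthen a straight path only from 3 mm to about 3.2 mm, or roughly 5%. It would leave the measured vertical component unchanged, and because the eye returns to its starting point, it would affect both phases similarly. Vertical motion is therefore a suitable description of this blink.

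She should calculate the speeds for each blink, average them within each fish, and report the mean and spread across the four animals. On the figures given, the mean dorsoventral speeds are 20 mm/s for lowering and 10 mm/s for raising. The eye descends twice as fast as it rises, with lowering taking one third and raising two thirds of the 450 ms of movement.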